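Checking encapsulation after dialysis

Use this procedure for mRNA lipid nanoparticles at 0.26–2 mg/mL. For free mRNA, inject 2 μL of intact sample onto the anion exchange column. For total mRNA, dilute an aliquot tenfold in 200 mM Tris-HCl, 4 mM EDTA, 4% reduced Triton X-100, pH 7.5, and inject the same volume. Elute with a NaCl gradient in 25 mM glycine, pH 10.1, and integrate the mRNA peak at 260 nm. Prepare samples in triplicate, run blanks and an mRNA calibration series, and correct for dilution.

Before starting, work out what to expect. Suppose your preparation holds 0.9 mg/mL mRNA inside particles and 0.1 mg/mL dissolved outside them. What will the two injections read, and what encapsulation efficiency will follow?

Let's start with what reaches the column. The intact injection carries 2 μL at 0.1 mg/mL, or 200 ng of free mRNA, alongside 1,800 ng inside particles. The disrupted sample is 1.0 mg/mL diluted tenfold, so it also delivers 200 ng. Both loads are small for an analytical column, and they fall at the same point on the calibration curve.

Next we ask whether the detergent could run out, or whether reduced Triton might open particles less well than the standard form. At a typical lipid-to-mRNA mass ratio of roughly 20:1, the diluted sample holds about 2 mg/mL lipid against 36 mg/mL detergent. That is roughly an eighteenfold excess by mass and some two hundred times the critical micelle concentration. Hydrogenating the ring removes most of the UV absorbance while changing detergency very little. Even if we missed a tenth of the enclosed mRNA, we would read 0.91 mg/mL total and get 89% rather than 90%, so this cannot plausibly move the answer much.

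The more sensitive direction is leakage during the intact run, since releasing just 1% of the cargo adds 18 ng to our 200 ng peak and costs about one percentage point. Could pH 10.1 do that? It leaves the ionizable lipid neutral, but neutral lipid is still insoluble, and the mRNA has no easy route out without detergent. The near-neutral, PEG-coated particles should pass through with little retention in roughly a minute, before the salt rises, taking their light scattering well away from the mRNA peak. Alkaline hydrolysis is also too slow at ambient temperature to remove appreciable peak area during a short run.

We therefore expect two approximately equal mRNA peaks, each reading 0.1 mg/mL as injected. Correcting for dilution gives 0.1 mg/mL free and 1.0 mg/mL total, so the encapsulation efficiency is (1.0 − 0.1)/1.0, or 90%.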